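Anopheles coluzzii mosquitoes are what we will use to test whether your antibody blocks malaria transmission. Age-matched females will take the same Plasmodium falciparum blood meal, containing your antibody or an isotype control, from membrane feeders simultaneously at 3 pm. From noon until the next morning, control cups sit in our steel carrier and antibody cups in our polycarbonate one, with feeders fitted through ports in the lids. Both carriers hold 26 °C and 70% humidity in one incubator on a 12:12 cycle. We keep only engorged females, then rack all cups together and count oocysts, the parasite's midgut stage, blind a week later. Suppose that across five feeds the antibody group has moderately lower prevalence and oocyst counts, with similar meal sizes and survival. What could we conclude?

Every antibody mosquito spends about 20 hours in polycarbonate and every control spends them in steel, so I need to know whether the carriers differ in anything the parasite or mosquito could notice. Steel conducts heat roughly a hundred times better, but both hold 26 °C and have three hours to settle before feeding. A meal of a few microliters cools to ambient within minutes in either, so temperature seems an unlikely explanation.

Feeding differences could change the parasite dose. However, halving the number of gametocytes ingested would take about half the blood, and only engorged females with similar meal sizes are compared. Similar survival likewise leaves little room for selective loss of infected females.

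Light is harder to dismiss. Steel is opaque, while polycarbonate, if clear, passes nearly 90% of visible light. With feeders filling the lid ports, illumination could differ a hundredfold or more. Assuming lights go off around 6 pm, controls would get dusk six hours early and feed after three hours of darkness, while antibody mosquitoes would feed in daylight. Anopheles is nocturnal, and light and its clock regulate immunity, digestion and oxidative defenses. Gametes form within about 15 minutes of feeding and ookinetes develop over the following day, so the unequal lighting covers the very bottleneck where the antibody should act. Only a tiny fraction of parasites survive it, and a modest change in midgut conditions could plausibly shift oocyst counts moderately. Racking the cups together afterward cannot undo that, and five feeds repeat the same bias five times.

I would conclude only that the antibody and polycarbonate combination gave lower infection. I am sure the design cannot separate the two, though unsure of the size or direction of any light effect, and the antibody may well work. Before claiming transmission blocking, run the feeds with cups from both groups intermixed in the same carrier, so that they share the same lighting.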